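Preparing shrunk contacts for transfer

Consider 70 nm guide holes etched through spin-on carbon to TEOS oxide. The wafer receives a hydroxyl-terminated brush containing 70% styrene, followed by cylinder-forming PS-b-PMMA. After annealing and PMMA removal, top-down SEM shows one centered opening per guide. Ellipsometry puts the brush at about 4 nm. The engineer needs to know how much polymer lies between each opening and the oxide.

Allow for tens of nanometers, far more than the brush alone. A styrene-rich brush can make carbon walls PS-wetting while leaving oxide PMMA-wetting. Instead of anchoring the cylinder, that floor collects its own PMMA layer, whose attached PS blocks form a plug above it. To check, anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed coupons of both materials. With PS at the free surface, islands on carbon and holes on oxide predict a plug. Measure its thickness by cross-sectional TEM, then clear it with directional oxygen plasma before etching the oxide.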